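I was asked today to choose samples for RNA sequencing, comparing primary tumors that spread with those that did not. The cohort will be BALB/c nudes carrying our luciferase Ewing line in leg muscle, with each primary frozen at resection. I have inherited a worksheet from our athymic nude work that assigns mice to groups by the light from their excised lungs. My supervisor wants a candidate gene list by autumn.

My gene list can only be as good as those group labels, and the worksheet comes from a different mouse. Light tells me that a deposit grew large enough to detect. BALB/c nudes could have metastases just as often but much smaller, leaving nearly every lung dark while half or so contain tumor. I would then be filling my nonmetastatic group with tumors that had spread.

So I need histology to assign the labels. Most urgently, I must stop anyone discarding dark lungs. We will fix them all, read H&E at regular levels, and settle uncertain foci with a human tumor marker. I will have negative blocks cut further, and sample more densely if that reveals anything. Lesion size gets its own column.

For numbers, a provisional 50% histological incidence means that 24 evaluable mice would give me roughly twelve primaries per group.

I shouldn't treat this as settled, since the evidence is slim and labs disagree. I will compare light against slides in the first ten untreated mice before ordering any libraries.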